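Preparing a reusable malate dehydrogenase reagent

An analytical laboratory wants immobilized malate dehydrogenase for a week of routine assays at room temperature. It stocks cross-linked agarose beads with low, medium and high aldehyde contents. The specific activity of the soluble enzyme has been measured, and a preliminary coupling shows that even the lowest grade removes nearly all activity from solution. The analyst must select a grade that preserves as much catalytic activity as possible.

The choice depends first on what lies between the reactive groups. On a hydrophobic material such as lignin, sparse functionalization can sharply lower recovery, probably by leaving the enzyme in contact with a backbone that adsorbs and inactivates it. Such materials call for dense functionalization or a coating, together with an adsorption test on quenched carrier. These beads are agarose, which is hydrophilic and binds very little protein by itself. The conventional rule therefore applies: use the fewest reactive groups that give secure attachment and adequate stability.

1. Wash a weighed portion of the low-aldehyde beads with an amine-free coupling buffer, at a pH suitable for both the beads and the enzyme. Avoid Tris and glycine, which compete for aldehydes.

2. Offer a known loading, such as 5 mg protein per gram, and mix gently for the supplier's recommended time. Keep some soluble enzyme in the same buffer to reveal any loss caused by the conditions alone.

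3. Measure activity and protein in the supernatant. Calculate yield as (offered activity − supernatant activity) / offered activity.

4. Stabilize the linkages with the reducing agent specified for the beads. Wash thoroughly, and subtract protein in the supernatant and washes from the amount offered to obtain bound protein.

5. Assay the beads in a stirred suspension and report activity per gram. Divide activity per milligram of bound protein by that of the free enzyme to obtain recovery.

6. Repeat the assay over the intended week of use, washing between reactions.

If activity is sufficient and persists, keep the low grade. If it fades too quickly, try the medium grade at the same loading and contact time. Additional bonds may stabilize the enzyme, although they can also distort it and reduce its initial activity. There is no hydrophobic backbone to cover, so a masking layer is unnecessary.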